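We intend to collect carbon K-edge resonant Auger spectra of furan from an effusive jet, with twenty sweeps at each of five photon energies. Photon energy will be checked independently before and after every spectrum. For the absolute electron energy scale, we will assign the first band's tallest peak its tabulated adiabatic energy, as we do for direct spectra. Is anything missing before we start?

Most people would ask about monochromator drift, but your bracketing checks cover that.

I would question identifying a level by its height after changing how it is populated. Heights depend on the route taken, so the tallest line can become a different line.

In resonant decay, the route passes through a core-excited state in which the ring can distort. This can make the origin unidentifiable in a related nitrogen ring. For furan I can only suspect it, but if an excited vibrational peak takes over, your binding energies will all be too low.

Let constancy of shape choose the reference, ahead of sharpness or a precise literature value. Add a calibrated non-resonant spectrum, match resolutions, and lay each isolated one-hole band over its direct counterpart at all five energies. If the origin stays clearly identifiable, keep it. Otherwise, take the least changed band's peak and place it at the photon energy minus that same peak's direct binding energy. If every band changes, use a calibrant gas with identical analyser settings.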